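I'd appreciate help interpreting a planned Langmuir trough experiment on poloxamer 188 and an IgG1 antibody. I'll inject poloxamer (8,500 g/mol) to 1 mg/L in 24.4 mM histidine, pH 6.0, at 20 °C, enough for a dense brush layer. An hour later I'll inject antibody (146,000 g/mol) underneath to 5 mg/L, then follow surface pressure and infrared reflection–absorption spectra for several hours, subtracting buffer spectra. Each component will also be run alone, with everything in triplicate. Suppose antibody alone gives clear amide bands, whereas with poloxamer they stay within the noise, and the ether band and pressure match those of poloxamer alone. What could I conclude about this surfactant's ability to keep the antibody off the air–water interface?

The argument rests on a missing amide signal, so I would first ask whether subtraction could hide one. Your reference is bare buffer, whereas the sample carries a hydrated polymer film that changes the reflection from water. The water bending band near 1,650 cm⁻¹ therefore won't cancel exactly, and its residual can offset part of amide I. However, poloxamer alone should give almost the same residual, so comparing the mixture directly with that run largely removes it. Amide II, near 1,540 cm⁻¹, provides a second check away from the water band. Histidine is the same throughout, and dissolved antibody at 5 mg/L contributes negligibly.

The other difference is that your positive control has antibody directly at the surface, whereas in the mixture it could sit beneath the brush, leaving the pressure unchanged. To escape detection it would have to lose nearly all its signal. The infrared field probes far deeper than a brush a few nanometres thick, and a change in orientation is unlikely to erase both amide bands. A substantial layer underneath would still show, although sparse coverage could be missed. The antibody-only run also establishes that enough protein reaches the surface in the time allowed, provided you inject and mix it the same way.

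You could therefore conclude that a preformed poloxamer 188 layer prevents detectable adsorption of this IgG1 over several hours under these conditions. The unchanged ether band and pressure support this by showing that the polymer stays in place. Give the result as an upper bound from your noise: if the antibody-only band is ten times your detection threshold, coverage is below roughly a tenth of that control. Because poloxamer had an hour's head start and the antibody is dilute, this does not establish displacement of adsorbed antibody, or protection of freshly created surfaces at formulation concentrations.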